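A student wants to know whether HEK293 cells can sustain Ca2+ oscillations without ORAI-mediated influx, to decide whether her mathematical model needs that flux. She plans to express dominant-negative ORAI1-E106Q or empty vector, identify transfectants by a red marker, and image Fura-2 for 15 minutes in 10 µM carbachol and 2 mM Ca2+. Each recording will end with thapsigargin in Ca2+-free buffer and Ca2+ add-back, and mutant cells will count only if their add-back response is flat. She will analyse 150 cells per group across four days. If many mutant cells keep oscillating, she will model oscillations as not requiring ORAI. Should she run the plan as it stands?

Her inference needs the mutant cells to have effectively no ORAI flux. E106Q poisons channels containing ORAI2 and ORAI3 as well as ORAI1, so the paralogues are not an automatic escape. Weak expression in some red cells worries me little, because she checks each cell functionally. Fifteen minutes should also reveal substantial rundown, provided that continuing to oscillate means spiking late in the recording.

That leaves what a flat add-back proves. Thapsigargin activates STIM strongly and removes ER uptake, making it a good test for bulk entry. But Fura-2 reports the balance of entry and clearance, and a trickle through a few surviving native channels could be masked by plasma membrane pumps and mitochondria. During carbachol, SERCA is working and recaptures much of each spike, so influx only has to replace what the cell exports. Calcium entering at ER junctions can do that with little change in the bulk signal.

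The two parts of the recording may therefore have different thresholds, and a cell could look flat beside the large empty vector response while retaining enough ORAI activity to oscillate. More cells would not resolve this. I cannot say it will happen, but I think it is a substantial risk, and it would make her delete the very flux that sustains the oscillations.

An independent block would separate the explanations. Low micromolar gadolinium blocks ORAI channels whatever their subunit composition, whereas millimolar concentrations also inhibit calcium extrusion and can preserve oscillations artificially.

I would have her run the plan with one addition, a matched set of mutant recordings in 5 µM gadolinium, using buffer free of phosphate and bicarbonate. If late spiking disappears, residual ORAI entry is the likeliest explanation and the flux should stay in her model. If spiking persists unchanged, she can reasonably omit it for this dose and duration.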